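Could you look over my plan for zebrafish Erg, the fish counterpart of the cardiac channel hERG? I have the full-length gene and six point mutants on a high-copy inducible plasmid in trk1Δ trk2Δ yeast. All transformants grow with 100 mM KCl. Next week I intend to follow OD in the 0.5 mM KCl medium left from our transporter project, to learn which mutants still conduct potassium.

Choose the potassium level before testing any mutants. Full-length hERG rescues this yeast at about 5–10 mM KCl but not at 1 mM or less, probably because the very negative membrane potential keeps it mostly shut. At 0.5 mM, your working channels could look dead too.

Titrate wild-type Erg and empty vector in your actual assay base at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Pregrow with 100 mM, wash thoroughly, and inoculate at OD 0.05 into inducing medium buffered to pH 6.0 without potassium. Record for four to five days at room temperature.

Take each growth rate as the slope of ln(blank-corrected OD) against time. Select where channel minus vector is reproducibly largest while the vector stays nearly flat, which should be just below the level where it starts growing. Score the mutants there against both controls, and check for similar growth at 100 mM.

Results with hERG are mixed between labs, so let your titration establish whether the fish channel rescues at all.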